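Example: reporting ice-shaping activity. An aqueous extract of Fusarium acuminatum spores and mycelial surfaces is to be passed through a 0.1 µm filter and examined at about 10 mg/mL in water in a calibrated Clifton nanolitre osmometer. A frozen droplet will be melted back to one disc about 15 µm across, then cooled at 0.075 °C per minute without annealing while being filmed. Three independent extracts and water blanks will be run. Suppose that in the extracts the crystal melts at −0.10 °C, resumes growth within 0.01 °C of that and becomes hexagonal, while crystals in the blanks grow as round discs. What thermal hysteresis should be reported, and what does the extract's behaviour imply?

Thermal hysteresis is the gap between a crystal's melting temperature and the temperature at which it resumes growth in the same solution. Here that gap is no more than 0.01 °C, around the practical resolution of the instrument. The melting point of −0.10 °C is a separate quantity. It reflects ordinary depression by dissolved material, corresponding to roughly 54 mOsm/kg, and must not be counted as hysteresis.

The change in shape is informative because ice near its melting point normally grows as a round disc. A hexagon develops when growth is slowed on particular faces around its rim. Could slow cooling or the extract's salts do that alone? The blanks are cooled identically and stay round, which rules out the cooling rate. The solutes amount to the equivalent of only about 30 mM NaCl, and ordinary salts at that level shift the melting point without selectively blocking crystal faces. Neither explains hexagonal growth at such slight supercooling.

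Faceting without a measurable gap is consistent, because enough molecules can adsorb to alter a crystal's growth without being able to arrest it.

Report no detectable thermal hysteresis (at most 0.01 °C at about 10 mg/mL, without annealing), together with reproducible hexagonal ice shaping. The extract contains ice-binding material that modifies crystal growth but gives no appreciable antifreeze protection under these conditions.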